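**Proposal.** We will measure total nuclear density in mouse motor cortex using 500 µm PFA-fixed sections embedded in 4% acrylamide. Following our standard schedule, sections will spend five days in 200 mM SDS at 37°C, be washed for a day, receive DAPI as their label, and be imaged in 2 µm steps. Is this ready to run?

**Review.** I paused at the long detergent step, because extending a preparation can eventually cost more signal than it gains. For that to matter, the treatment must harm something on which the readout depends.

With immunolabeling, that is probably the protein epitope. Antibodies in such sections can perform best after one to two days of clearing and reach less deeply by three. Laboratories differ on this, so an antibody study should check staining depth across clearing times instead of trusting transparency.

This proposal uses no antibody. DAPI binds DNA, needs no epitope, and can look normal in tissue whose immunolabeling has declined. The concern therefore does not apply, and I see no reason for a clearing series. Keep the five days, wash and stain as written, and count nuclei through the stacks.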